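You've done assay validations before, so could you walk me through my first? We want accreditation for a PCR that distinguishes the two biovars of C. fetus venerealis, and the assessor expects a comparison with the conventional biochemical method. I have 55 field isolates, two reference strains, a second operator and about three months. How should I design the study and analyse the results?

I'd run a blinded, paired agreement study, with acceptance criteria agreed with the assessor beforehand, such as at least 95% agreement. Agree on day five as the deciding H2S reading too. The standard 72 hours can miss perhaps a fifth of intermedius isolates, enough to fail a correct PCR.

1. In weeks 1 to 3, confirm purity, species and subspecies (nahE and ISCfe1 PCR), bank stocks and freeze the protocol. Check that the reference strains cover both biovars, and borrow isolates if either is scarce.
2. In weeks 4 to 8, test all 55 coded isolates by both methods, with controls in every run, including uninoculated medium. Do 1% glycine tolerance and H2S (lead acetate over 0.02% cysteine medium) in duplicate, defining beforehand how faint reactions count. Read strips at 72 hours and five days, since the gain may vary between labs.
3. In weeks 9 and 10, have both operators test about ten isolates in triplicate on three days, from fresh extracts. Confirm the detection limit with 20 replicates, and test C. sputorum, C. hyointestinalis and subspecies fetus. The last can resemble intermedius, so you may need to restrict the scope to confirmed venerealis.
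4. Use the remaining time to repeat discordants by both methods, sequence persistent ones to check the L-cysteine transporter, and write up. A few intermedius stay negative even at day five.

For each reading time, report a two by two table, overall and per biovar agreement with exact 95% confidence intervals, and kappa. Say agreement rather than sensitivity, because the biochemistry is imperfect, and keep the original results in the main analysis.

Warn the assessor early about precision: 55 of 55 gives a lower limit of about 94%, but ten of ten only 69%.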